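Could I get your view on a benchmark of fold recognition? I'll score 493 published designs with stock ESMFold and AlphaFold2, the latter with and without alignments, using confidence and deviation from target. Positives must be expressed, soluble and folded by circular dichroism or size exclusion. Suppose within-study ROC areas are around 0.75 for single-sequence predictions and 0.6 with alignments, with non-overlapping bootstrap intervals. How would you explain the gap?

Most likely, alignments make AlphaFold2 too forgiving. When a design has detectable relatives, their conservation and covariation specify the fold, even if that particular sequence has poor packing or a buried charge. Failures then get high confidence and low deviation alongside the successes. With one sequence, the prediction depends much more on how clearly the design itself encodes its target, so weak designs stand out.

Since your positives must express, I did wonder whether the models simply recognise easily expressed sequences. Their training structures favour well-behaved proteins, but they were given no expression labels, and your two AlphaFold2 runs share the same training. For that to explain the gap, an incidental expression signal would have to dominate the scores and be selectively lost with alignments. That is a stretch beside the direct effect of supplying the fold, especially as poor folding itself causes much of the insolubility and degradation.

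I'd report single-sequence prediction as the better, though still moderate, filter for soluble, folded designs, and expect its largest advantage where alignments are deep.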